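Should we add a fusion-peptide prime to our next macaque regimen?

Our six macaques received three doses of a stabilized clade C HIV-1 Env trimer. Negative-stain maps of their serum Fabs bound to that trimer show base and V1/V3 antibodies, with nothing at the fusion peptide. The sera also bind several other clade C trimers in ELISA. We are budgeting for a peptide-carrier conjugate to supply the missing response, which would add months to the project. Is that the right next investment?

Best answer: These maps arise when a mixture of Fabs binds one probe and you classify the complexes that survive purification. An epitope appears only if enough usable particles carry a Fab there. Abundant strain-specific antibodies may overshadow scarce ones, and some antibodies break trimers apart. Your macaques could therefore already have the response you are about to pay for.

A related trimer can reveal antibodies at conserved gp41 sites that the vaccine trimer misses. The evidence is limited and the mechanism unproven, but you can check with stored serum.

First, choose a stable, native-like trimer from your ELISA panel that the macaques never received and that conserves the fusion peptide. Roughly 85% amino acid similarity is workable, with no known optimum.

Next, divide the Fabs from all six animals between that trimer and the vaccine trimer, in separate tubes. Use 0.5–1 mg Fab per 15 µg trimer, incubate overnight, run size exclusion and collect comparable particle numbers. The fresh vaccine-trimer complex also tells you how much the maps vary on repetition.

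Then record epitopes and disassembly for each animal on each probe. Combine the two lists into a minimum repertoire, because your V1/V3 responses may show only on the vaccine trimer. Make any comparison between regimens on each probe as well as on the combined lists. Consider another probe if new sites appear. Should a serum neutralize another strain, add that strain's trimer and verify the assignment with mutant pseudoviruses.

Now decide on the conjugate. If fusion-peptide Fabs appear on either probe, your regimen already elicits them, and the question becomes whether they need strengthening. If neither shows them, and competition or epitope-mutant binding assays agree, the case for a new prime is stronger. Even then, write "not detected with these probes" in the proposal.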